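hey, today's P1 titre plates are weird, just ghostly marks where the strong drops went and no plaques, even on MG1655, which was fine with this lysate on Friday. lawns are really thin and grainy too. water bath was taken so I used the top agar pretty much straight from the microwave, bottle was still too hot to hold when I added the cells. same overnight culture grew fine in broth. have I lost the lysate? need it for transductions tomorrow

Your lysate is almost certainly fine. The hot top agar most likely killed most of the cells, and P1 can't make visible plaques on such a sparse lawn.

- Cool the top agar to 45 to 50 °C. Without a bath, put 3 mL aliquots in a heat block, or wait until the bottle is comfortable to hold.
- Include 5 mM calcium chloride, add 100 µL of MG1655, and pour immediately.
- Spot tenfold dilutions today and you'll have a titre by morning.

Start your recipient overnights too. If you can't replate, go ahead using Friday's titre, with cells-only and lysate-only controls. Should a healthy lawn still show no plaques, check the calcium first, and start a donor overnight now so you could make fresh lysate tomorrow.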